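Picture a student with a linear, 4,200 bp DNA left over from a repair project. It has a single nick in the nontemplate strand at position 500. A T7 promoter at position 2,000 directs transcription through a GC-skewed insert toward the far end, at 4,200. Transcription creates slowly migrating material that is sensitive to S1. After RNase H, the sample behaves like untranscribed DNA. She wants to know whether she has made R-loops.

A hasty verdict would reject her control merely because the DNA contains a nick. Nicks cause trouble when an R-loop starts at one. The freed nontemplate strand can then fold up, and removing the RNA leaves a template gap that S1 cuts.

But look at the coordinates. Her nick lies 1,500 base pairs upstream of the promoter, and the polymerase travels away from it. Any strand displaced in the insert remains anchored at both ends, so the usual reasoning holds.

She should finish in the usual way. She chooses an S1 dose that barely cuts her untranscribed DNA, since S1 can cleave opposite any nick. She incubates transcribed and untranscribed samples with or without RNase H, then with or without S1, and compares them on a native gel. She also checks that an S9.6 supershift appears with transcription and disappears with RNase H. If the slow material, the extra S1 sensitivity and the supershift all vanish together, she can conclude that she made R-loops and that the duplex has reformed.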